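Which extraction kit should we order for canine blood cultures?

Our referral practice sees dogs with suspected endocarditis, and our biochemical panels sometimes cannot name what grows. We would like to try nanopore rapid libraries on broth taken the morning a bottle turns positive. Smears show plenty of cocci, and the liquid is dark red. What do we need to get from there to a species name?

Order an inhibitor-removal kit such as BiOstic Bacteremia and use it on untreated broth. Bloody as it looks, a positive culture usually contains mainly microbial DNA. Stripping out host cells offers roughly 1.6-fold more data at best and can leave DNA too impure for nanopores.

Clean extracts with 1.8× AMPure XP beads whenever A260/230 is under 2.2, reject those that stay low, and filter dog reads in software. These figures are borrowed from human cultures, so check the canine share of bases and pore survival on your first few bottles.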